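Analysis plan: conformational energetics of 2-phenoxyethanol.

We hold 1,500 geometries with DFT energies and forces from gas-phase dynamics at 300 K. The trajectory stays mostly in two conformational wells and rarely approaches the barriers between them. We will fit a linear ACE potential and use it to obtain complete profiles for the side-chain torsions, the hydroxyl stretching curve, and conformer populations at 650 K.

The decisive choice is the energy reference, because our questions lie outside the sampled region. ACE interactions vanish when atoms separate, so the customary subtraction of the mean would assign free atoms the molecule's own energy. Such a fit can fall where an intact torsion should rise. Isolated-atom references force a deep binding well, which plausibly keeps the energy climbing away from the data. We commit to them now, although centering will probably give slightly lower test errors.

1. We will calculate E0 for triplet carbon, doublet hydrogen and triplet oxygen with the trajectory's DFT settings.
2. Targets will be E_bind = E_total − Σ_Z N_Z E0(Z), with N_Z the atom count of element Z. They should be several negative eV per atom. We will allow neither centering nor a free intercept.
3. One-body terms will be fixed to E0, and energies and forces fitted jointly. Software that subtracts references internally will receive raw energies.
4. An inner cutoff on the many-body basis will suppress short-range oscillations, and a low-degree pair basis will supply repulsion.
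5. We will minimize ‖Ψc − t‖² + λ‖Γc‖² for weighted design matrix Ψ, coefficients c and weighted targets t. Γ will be diagonal, with entries Σ(n^p + l^p) over each function's radial and angular indices.
6. Validation errors and a few DFT torsion and stretch scans beyond the training range will determine λ and p. Removing spurious dips justifies somewhat higher force errors.
7. We will test fresh scans, run the model at 650 K, and recompute snapshots with DFT.

The last step is essential because support for this reference comes from very few small-molecule scans, and its benefit in hot dynamics is inferred. Force errors may double or more at 650 K, and adding hotter training frames will help only partly. Without fragment data, we will not report dissociation energies.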